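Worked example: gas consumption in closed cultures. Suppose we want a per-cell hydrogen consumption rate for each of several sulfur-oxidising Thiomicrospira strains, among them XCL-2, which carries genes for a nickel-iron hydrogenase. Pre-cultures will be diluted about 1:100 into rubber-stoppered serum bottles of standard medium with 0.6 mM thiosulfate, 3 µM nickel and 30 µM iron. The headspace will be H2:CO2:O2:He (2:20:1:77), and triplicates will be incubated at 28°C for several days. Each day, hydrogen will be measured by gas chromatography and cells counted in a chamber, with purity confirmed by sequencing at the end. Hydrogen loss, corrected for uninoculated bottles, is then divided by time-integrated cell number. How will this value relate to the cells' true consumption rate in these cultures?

Let's start with whether the conditions could switch uptake off. Nickel and iron are supplied for the hydrogenase, and low oxygen suits an enzyme that oxygen can inhibit. A 2% hydrogen headspace gives roughly 15 µM in solution at atmospheric pressure, enough for typical uptake hydrogenases. Thiosulfate might be used first, but 0.6 mM is a modest starter supply, and we are watching for several days. Complete suppression seems unlikely. Even if a strain did consume little here, that would be its true rate in these cultures, though it wouldn't prove inability.

Now we check the oxygen budget. Each litre of headspace holds roughly 0.8 mmol hydrogen and 0.4 mmol oxygen, just enough to oxidise that hydrogen. Complete thiosulfate oxidation would take up to another 1.2 mmol oxygen per litre of medium. Depending on the fill volume, oxygen could well run out with hydrogen remaining. Including the idle days afterwards would lower our average, and two idle days at full cell density could easily halve it relative to the active phase. That is a real change in the cells' activity, however, and our daily readings will show the plateau.

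Finally, hydrogen can escape through stoppers or leave with samples. Identically sampled uninoculated bottles account for those losses, so the residual error matters mainly for strains whose uptake is barely above the blank.

We should therefore expect the value to approximate the true mean per-cell consumption rate in these cultures over the interval analysed, within the precision of chamber counts and daily sampling. For comparing strains, we use the intervals when hydrogen is actually falling and report any lag or plateau separately. The result describes these conditions and need not be a strain's maximum capacity.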